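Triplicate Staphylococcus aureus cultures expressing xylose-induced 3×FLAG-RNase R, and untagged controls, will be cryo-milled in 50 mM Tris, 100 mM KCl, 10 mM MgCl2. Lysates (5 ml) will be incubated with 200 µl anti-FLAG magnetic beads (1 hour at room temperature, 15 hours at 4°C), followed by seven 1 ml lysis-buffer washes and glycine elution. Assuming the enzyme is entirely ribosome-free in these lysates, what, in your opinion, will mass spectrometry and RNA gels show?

The anti-FLAG beads should capture tagged RNase R efficiently, and glycine should release it along with anything else bound. If the enzyme is entirely ribosome-free, it offers no specific route for ribosomes to reach the eluate.

Ribosomes could still stick to the beads or antibody. They are very abundant, 10 mM magnesium keeps them intact, and a long incubation in 100 mM KCl is permissive. Seven washes will remove nearly all of the trapped lysate, although some adsorbed material will survive, and mass spectrometry is sensitive enough to identify ribosomal proteins in it. To mislead, however, this binding would have to be greater in the tagged samples. The untagged lysates meet the same beads, antibody, buffer and incubation, so they should carry a similar background, and triplicates will show how much it varies. The design therefore deals with this, provided the results are read as enrichment over the control.

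Mass spectrometry should show RNase R as the dominant, strongly enriched protein, possibly with some non-ribosomal partners. Ribosomal proteins and other abundant proteins will probably appear in both sets, without consistent enrichment in the tagged samples. RNA gels should show little RNA, with any faint 16S and 23S bands similar in tagged and untagged eluates. The expected result is purified RNase R with no specific co-purification of ribosomes.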